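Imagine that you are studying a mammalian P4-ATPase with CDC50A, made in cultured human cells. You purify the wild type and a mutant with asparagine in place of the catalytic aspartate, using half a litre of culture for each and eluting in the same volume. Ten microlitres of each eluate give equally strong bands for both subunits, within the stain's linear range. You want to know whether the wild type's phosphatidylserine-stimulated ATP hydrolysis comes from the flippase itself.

When would we distrust this mutant? We would worry if the substitution had lowered expression, as D560N does for both subunits of yeast Drs2p–Cdc50p. A scarce complex brings along less of any associated contaminant, so lost activity becomes ambiguous. That is when you want the dephosphorylation mutant, E342Q in Drs2p, which purifies normally.

Now look at what went onto our gel. The lanes represent equal amounts of culture, and both subunits match. Nobody adjusted the loading to make them agree. The ratio of mutant to wild-type yield is therefore about one, and there is no shortage to correct. That is quite plausible, since the behaviour of one yeast complex sets no rule for other pumps or hosts.

Go ahead with the aspartate mutant, at your ordinary culture scale. Assay equal volumes of the two eluates with and without phosphatidylserine, and subtract to obtain each stimulated rate. If the backgrounds are similar and only the wild type responds, you can assign that response to the flippase.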